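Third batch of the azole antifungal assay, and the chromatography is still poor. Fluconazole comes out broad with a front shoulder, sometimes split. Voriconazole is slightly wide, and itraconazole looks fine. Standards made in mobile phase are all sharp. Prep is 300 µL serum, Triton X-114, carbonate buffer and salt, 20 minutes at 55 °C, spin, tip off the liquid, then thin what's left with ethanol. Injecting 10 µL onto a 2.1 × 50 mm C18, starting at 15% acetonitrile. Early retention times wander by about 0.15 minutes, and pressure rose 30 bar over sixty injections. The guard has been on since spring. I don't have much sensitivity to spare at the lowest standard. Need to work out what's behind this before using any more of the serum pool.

Your injection solvent is most likely too strong. Ten microlitres of ethanol and Triton is about a tenth of that column's void volume, enough to carry fluconazole forward before it can focus at 15% acetonitrile. That explains why later peaks suffer less and standards in mobile phase are sharp.

You can confirm this without serum. Prepare the same standard in mobile phase, in ethanol at your usual proportion, and in a blank extract made from water. Inject 10 µL of each, then 2 µL of the last. Distortion in ethanol confirms the solvent effect, any extra in the extract points to Triton or leftover buffer, and the small injection should look much better.

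To preserve sensitivity, try diluting the finished extract threefold with water containing 0.1% formic acid and injecting 30 µL, if your loop allows. The same mass goes on in a weaker solvent, and the acid helps neutralise residual carbonate. Use as little ethanol as you can, and start at 5% acetonitrile with a half-minute hold. Check that the vial stays clear and the itraconazole area holds over a run's length, since Triton can cloud again and itraconazole is poorly soluble. Also try 3 to 5 µL of your current extract, as the sharper peak may recover much of the lost height.

The pressure rise and some of the drift probably reflect surfactant and residual protein accumulating on the guard. Replace it after flushing the column, though the sharp standards show it isn't causing the splitting. Spin the final extracts, add a two-minute wash at 95% acetonitrile, and re-equilibrate with at least 1.5 mL, since early peaks are the most sensitive to short equilibration.

If Triton still spoils the peak, switch to precipitation with three volumes of acetonitrile, evaporate, and reconstitute in about 30% methanol, checking itraconazole recovery. Go back to the pool once a serum-free lowest standard gives six sharp, reproducible injections.

If you use a lot of salt, check that first serum tube for a second aqueous layer beneath the surfactant. One can form in plasma at 20 to 30% ammonium acetate, though your salt may behave differently. Tipping leaves it behind, carrying salt and buffer into the injection, so if it's there, withdraw it with a microsyringe before adding ethanol.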